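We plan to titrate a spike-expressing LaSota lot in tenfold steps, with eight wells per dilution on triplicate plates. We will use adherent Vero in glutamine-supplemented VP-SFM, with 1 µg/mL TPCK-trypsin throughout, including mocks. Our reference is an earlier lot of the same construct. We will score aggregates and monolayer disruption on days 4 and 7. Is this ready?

You are inferring infection from a later consequence, which undercounts whenever the consequence is too slight to see. For that to happen, the cells must take the infection without obvious change. HEK293 can do so with this vaccine, showing just isolated rounding even though a GFP version reads well, and DF-1 may show nothing.

Your plan, however, specifies Vero in serum-free VP-SFM, where this construct gives recognisable aggregates and disruption by day 4. Your reference also shows the vaccine's own appearance.

Run it as written. Call wells positive for changes absent from the mocks, calculate TCID50 normally, and expect a coefficient of variation near 35% between plates.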